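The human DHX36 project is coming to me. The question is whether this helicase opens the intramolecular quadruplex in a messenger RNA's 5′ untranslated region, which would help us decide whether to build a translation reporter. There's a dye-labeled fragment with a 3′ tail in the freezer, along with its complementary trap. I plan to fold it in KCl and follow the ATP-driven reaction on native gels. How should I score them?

The obvious score is duplex divided by duplex plus folded monomer. That is adequate if quadruplexes made of several strands are negligible all through the reaction, but their abundance depends on sequence, so I have to look. They would give the very same duplex.

The case to remember is NS3 with a designed short-loop RNA in potassium, where product piles up as the intermolecular form recedes and the monomer shows no measurable loss. A trap-only subtraction doesn't cure that, as the enzyme disrupts extra intermolecular material. It isn't established that this carries over to DHX36 and my fragment.

I'll take samples from zero onward, plus and minus DHX36, with protein-free folded RNA and a duplex marker for orientation. Every band gets divided by the total for its lane, including anything slow. Then I'll compare the monomer's start-to-finish drop with its drop in trap alone. Should duplex gain keep exceeding monomer loss across repeats, another species is contributing. A steady monomer means no detectable net unfolding of that fold. I'll base the reporter recommendation on how much extra monomer disappears with DHX36.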